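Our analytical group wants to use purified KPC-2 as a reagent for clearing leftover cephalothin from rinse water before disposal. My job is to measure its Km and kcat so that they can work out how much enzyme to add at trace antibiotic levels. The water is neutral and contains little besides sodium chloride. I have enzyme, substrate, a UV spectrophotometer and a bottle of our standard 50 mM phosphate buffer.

I will leave that bottle on the shelf. Phosphate inhibits KPC-2 competitively (Ki about 7 mM), multiplying Km by 1 + [phosphate]/Ki. Trace clearance depends on kcat/Km, which I would underestimate severalfold, and IC50 values would be inflated too. I will measure in 10 mM HEPES with 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0, then repeat at the water's own salinity. To check for interference, I will vary the buffer from 10 to 100 mM, equalizing ionic strength with NaCl. Rising Km with unchanged kcat would reveal competition.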